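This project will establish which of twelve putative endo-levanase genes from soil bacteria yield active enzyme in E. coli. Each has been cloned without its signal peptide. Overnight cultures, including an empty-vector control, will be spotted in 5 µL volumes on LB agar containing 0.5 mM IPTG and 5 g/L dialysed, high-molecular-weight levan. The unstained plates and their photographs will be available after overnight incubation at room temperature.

The screening outcome will be any turbid or clear zone absent from the control, with each type recorded separately. Clearing will not be required, because incomplete digestion can increase turbidity even around highly active clones.

Confirmation will use thin-layer chromatography. Plugs from beneath each spot, each zone, its border and remote agar will be melted at 100°C. Samples of 0.5 µL will be applied to silica with levan, fructose, sucrose, 1-kestose and nystose standards. Plates will be developed twice in chloroform, methanol and water (90:65:15) under a fume hood, dipped in water-saturated butanol containing 3% urea and 1 M phosphoric acid, and held at 120°C for 10 minutes.

An oligosaccharide ladder absent from remote and control agar will count as evidence of endo-cleavage. Fructose-only or unclear patterns will prompt a liquid time course. Activity comparisons will use initial reducing-sugar release.

Because the expected appearances have not been established across enzymes or levans, the scoring rule will be fixed only after chromatography of a pilot plate.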